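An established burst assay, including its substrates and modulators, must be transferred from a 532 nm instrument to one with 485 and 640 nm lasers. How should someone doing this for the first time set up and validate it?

Assuming this is a FRET assay, I would relabel with Alexa Fluor 488 or Atto 488 as donor and keep the acceptor if it suits 640 nm. Cy3B and Atto 550 absorb poorly at 485 nm, although existing Atto 532 samples may be bright enough to try first. A bluer donor usually shortens the Förster radius, to roughly 5 to 5.5 nm with Alexa Fluor 647, so check that your states will still separate.

Before ordering dye, measure buffer and each substrate and modulator at its highest concentration, without protein. Compounds that were dark at 532 nm can fluoresce under blue light, and they vastly outnumber the protein. The mGlu2 modulator BINA, for example, is usable at 10 µM under green excitation but can add background under blue, where 1 µM is a better starting point. If background swamps the bursts, try purer stocks, lower concentrations or lifetime gating, or keep those compounds on the old instrument. Check that any lowered dose still saturates by comparing both doses at 532 nm, using a readout that responds to that compound. Ligands with clean blanks need no reduction.

Ask the instrument's owner to check the dichroics and filters (around 525/50 and 690/70) and help align both channels with free dye. Use alternating or interleaved excitation, starting near 50 to 100 µW blue and 25 to 50 µW red at the sample. Measure 50 to 100 pM protein on passivated coverslips, aiming for a few bursts per second with at least 50 photons each. Halve the powers once to check that the histogram stays put.

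None of the old correction factors will transfer. Measure background for each condition, leakage from donor-only molecules, direct excitation from acceptor-only molecules, and gamma and beta from two or three DNA standards carrying your new dyes at well-separated efficiencies. Test the ligands on singly labelled protein too, since quenching can mimic a conformational change.

Finally, confirm that the relabelled protein is active, then run apo, saturating substrate and a known modulator with matched DMSO. Collect a few thousand bursts each on three separate days, and repeat one established titration. Peak positions will move with the new dyes, so call the transfer successful when state populations and the titration midpoint match the old results within their usual scatter.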